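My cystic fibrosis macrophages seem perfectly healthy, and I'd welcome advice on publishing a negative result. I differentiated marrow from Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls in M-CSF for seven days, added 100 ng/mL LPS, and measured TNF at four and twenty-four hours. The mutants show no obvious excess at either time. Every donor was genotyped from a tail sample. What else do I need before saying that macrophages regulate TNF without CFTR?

You need different donors. Macrophages from your line express the human CFTR transgene despite its gut promoter, with RNA levels near those of normal mouse Cftr. Tail genotyping cannot reveal that, and fresh breeders are unlikely to change it.

1. Repeat the stimulation using Cftr-null mice without gut correction and their wild-type littermates. If bowel obstruction prevents this, use LysM-Cre deletion, match controls for Cre, and quantify deletion.

2. Verify the day-seven cells. Assay DNase-treated RNA separately for the disrupted mouse region and for human CFTR. Wild-type macrophages and CFTR-expressing human epithelial cells provide positive controls, and omitting reverse transcriptase checks for DNA contamination. True nulls should be negative in both assays.

3. Confirm loss of protein with an antibody that binds mouse and human CFTR, running your current cells alongside the new nulls.

4. Present your existing results as coming from macrophages lacking mouse Cftr but probably expressing human CFTR.

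It remains unproven that the transgene restores normal TNF control. Including your present line in the repeat would help you test that.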